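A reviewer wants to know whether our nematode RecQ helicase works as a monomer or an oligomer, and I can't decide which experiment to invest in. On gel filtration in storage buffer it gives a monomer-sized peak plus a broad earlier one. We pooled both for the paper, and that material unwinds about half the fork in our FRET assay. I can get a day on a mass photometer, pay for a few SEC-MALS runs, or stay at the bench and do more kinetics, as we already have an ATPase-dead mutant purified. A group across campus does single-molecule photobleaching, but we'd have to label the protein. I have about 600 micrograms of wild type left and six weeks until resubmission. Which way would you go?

I'd take the mass photometry day, but separate the two peaks first. It needs only micrograms of unlabelled protein and works at tens of nanomolar, probably close to your assay concentration.

1. In week one, rerun about 300 micrograms on an analytical gel filtration column. Assay the fractions immediately at equal protein concentration, as the early peak could be either active oligomer or inactive aggregate. Try each in both mixing orders: five minutes with fork before adding ATP, and five with ATP and magnesium before adding fork. ATP first raises the plateau for yeast Hrq1, even as a monomer, though yours may differ.
2. Measure each peak by mass photometry at 10 to 50 nM in assay buffer, alone, with fork, and with fork plus ATP or AMP-PNP. Leave out BSA and detergent and keep glycerol low, checking beforehand that the enzyme still unwinds. Remeasure after an hour to see whether the species interconvert.
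3. Spend a week titrating the ATPase-dead mutant into fixed wild type, with fork in excess over total protein so that competition for DNA doesn't mimic poisoning. Strong inhibition supports cooperating subunits.

If the monomer fraction is most active, stays monomeric on DNA and resists poisoning, you can reasonably say that a monomer is sufficient, though transient cooperation remains possible.

SEC-MALS uses much more protein at concentrations far above your assay, so I'd keep it as the fallback if mass photometry fails. Photobleaching is only worth the labelling and validation if the reviewer insists on counting subunits on DNA.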